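Does no signal mean that nothing happened? A helicase, which unwinds DNA, can seem unable to pass an attached protein that it really can bypass. The assay also requires it to load, and a protein attached beforehand probably obstructs loading.

In worms, the regulator DAF-16 can support a mutant's long life while its two customary marker genes stay flat. The reason is unknown, but relying on those markers misses its contribution. Both tests demand more than the activity being sought.

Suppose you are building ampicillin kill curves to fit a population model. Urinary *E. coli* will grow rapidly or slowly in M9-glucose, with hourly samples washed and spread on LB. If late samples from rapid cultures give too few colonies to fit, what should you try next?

Colonies likewise demand an additional achievement, so their scarcity can conceal survivors. Recovering on rich agar is the counterpart of loading or marker induction. It can cut counts from rapid cultures about fiftyfold, probably because their walls are damaged, while slow cultures lose little. Plating more would preserve that bias, and the model would overstate how strongly killing depends on growth rate. Switch to liquid recovery:

1. Wash and resuspend each sample in its own treatment medium without ampicillin.
2. Make at least three tenfold series in that medium, out to sterile wells.
3. Incubate until no new wells grow, about six days for five-hour doublings.
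4. Look up the most probable number and divide by its pretreatment equivalent.
5. Compare with parallel plates for every condition, retaining plates only where they agree.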